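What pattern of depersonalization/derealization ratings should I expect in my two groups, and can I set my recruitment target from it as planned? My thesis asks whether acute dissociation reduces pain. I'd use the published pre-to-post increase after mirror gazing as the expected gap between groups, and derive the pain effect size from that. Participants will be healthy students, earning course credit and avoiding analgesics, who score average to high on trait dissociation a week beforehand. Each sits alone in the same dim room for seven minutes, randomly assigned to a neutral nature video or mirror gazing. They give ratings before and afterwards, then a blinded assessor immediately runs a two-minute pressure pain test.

Consider a student assigned to the video. She was selected partly for her tendency to dissociate, has just answered questions about whether she feels unreal, and is now left alone in dim light. For seven minutes she sits still, watching something undemanding. Her attention drifts, her body recedes, and then she is asked the same questions. Would her ratings stay flat? They might well rise, since these conditions themselves encourage detachment.

A student at the mirror gets all of that plus the distortions of a steadily watched face. The published pre-to-post increase therefore bundles the mirror's contribution with dimness, stillness, solitude and repeated questioning. Your comparison subtracts whatever the groups share. Treating the whole increase as the gap assumes the video group does not change at all.

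How much could that matter? If controls rise half as much as mirror gazers, the gap halves, the derived pain effect halves, and you need roughly four times as many participants. A null pain result could then merely mean that both groups dissociated similarly. An effect size standardized on change scores could mislead further, because it need not match the variability relevant to your group comparison.

Other parts of the procedure worry me less. The induced state fades, but an immediate two-minute test gives it little time to do so. Blinding limits assessor influence, analgesics are excluded, and randomization balances trait scores and course-credit motivation in expectation. None of these, though, keeps the controls grounded.

Expect ratings to rise in both groups, probably more with the mirror, but by a margin that could be small. Do not fix recruitment from the published increase. First pilot both arms in that room, with perhaps twenty eligible students each, and estimate the baseline-adjusted difference. If they separate clearly, size the study from a conservative value of that gap, allowing for dissociation translating only partly into pain relief. If they rise almost together, replace the video with an engaging, outwardly focused task and confirm separation before recruiting.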